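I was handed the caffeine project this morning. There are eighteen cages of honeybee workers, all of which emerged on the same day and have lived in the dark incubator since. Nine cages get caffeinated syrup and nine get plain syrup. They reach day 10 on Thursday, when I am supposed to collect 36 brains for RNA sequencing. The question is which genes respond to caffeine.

Sharing a birthday won't make these bees comparable. Some will already be forager-like, which could affect far more brain genes than caffeine does. I need each bee's state before choosing brains.

I'll collect extras at random, weigh bodies and guts, score hypopharyngeal glands blind, and freeze the gutted carcasses unwashed. Then I'll run hexane extracts by gas chromatography–mass spectrometry and cluster the hydrocarbon profiles with hive nurses and foragers. Forager-like bees should be lighter, with smaller glands. I'll balance states across treatments and model state. If caffeine shifts state itself, I'll select randomly and report adjusted and unadjusted results.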